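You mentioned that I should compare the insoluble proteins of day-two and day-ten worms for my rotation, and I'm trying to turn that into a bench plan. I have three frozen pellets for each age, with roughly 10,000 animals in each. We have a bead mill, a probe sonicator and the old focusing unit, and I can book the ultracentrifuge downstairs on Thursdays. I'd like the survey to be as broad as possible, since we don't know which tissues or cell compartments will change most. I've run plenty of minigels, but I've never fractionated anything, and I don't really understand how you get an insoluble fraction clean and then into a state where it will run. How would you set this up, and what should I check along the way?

I'd isolate detergent-insoluble protein, dissolve it in hot SDS, and compare ages by minigel and mass spectrometry. Skip focusing, which loses many large, hydrophobic and basic proteins.

Practise on spare worms, then process all six pellets separately on one Thursday. Bead-mill each cold in 0.5 ml of 50 mM Tris pH 8, 0.5 M NaCl, 1 mM EDTA and protease inhibitors. Check breakage microscopically, sonicate to shear DNA, save 10% as total lysate, and equalise protein inputs.

Add 1% NP-40, 0.5% deoxycholate and 0.1% SDS to dissolve membranes. Let carcass fragments settle, avoiding a hard clearing spin that would discard aggregates. Spin the suspension at 100,000 g for 30 minutes at 4°C, getting help with tubes and balancing. Wash twice in the same detergent buffer with 150 mM NaCl. Thorough resuspension is what gets it clean, and marking the tube helps you find tiny pellets.

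Sonicate each pellet in 75 µl of 2% SDS, 50 mM DTT and Tris, then heat at 95°C for ten minutes. Re-extract any residue with 8 M urea at room temperature and pool once cool.

Run totals, final washes and extracts, expecting nearly blank washes. Load by equal starting protein, since equalising the extracts hides an overall increase. Submit all six, mentioning the SDS. Also check whether the worms were sterile, because embryos and dead animals can masquerade as age differences.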